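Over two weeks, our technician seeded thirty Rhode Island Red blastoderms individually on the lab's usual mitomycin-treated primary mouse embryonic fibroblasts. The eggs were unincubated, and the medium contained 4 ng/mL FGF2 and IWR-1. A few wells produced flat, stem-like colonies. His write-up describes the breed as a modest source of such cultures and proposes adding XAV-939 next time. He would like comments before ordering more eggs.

The yield says little about the breed, because it is about what these feeders would be expected to give. With FGF2 and WNT inhibition, primary mouse fibroblasts leave around nine chicken embryos in ten without stem-like colonies. A second inhibitor will not repair that. On the STO fibroblast line, roughly three quarters can succeed with one inhibitor, and more with both.

He should change the feeder first. Inactivate STO for two hours in 10 µg/mL mitomycin C, wash well, and plate on 0.1% gelatin the day before seeding. Keep one area pellucida per well, include both IWR-1 and XAV-939, and leave FGF2 where it is. Renew the medium each day and passage onto fresh STO after two to three days.

Evidence across breeds is sparse, and primary preparations vary. He can check by assigning spare embryos from one delivery to each feeder in identical medium, then comparing the fraction that form stem-like colonies. Even with a better yield, he should describe these as short-term cultures, since they last only several passages.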